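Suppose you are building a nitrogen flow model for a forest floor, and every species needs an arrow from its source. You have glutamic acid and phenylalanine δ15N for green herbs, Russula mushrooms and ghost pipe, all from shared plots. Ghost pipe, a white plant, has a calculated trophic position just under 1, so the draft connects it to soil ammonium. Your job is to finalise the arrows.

Notice that ghost pipe has no chlorophyll and lives on fungi. In such plants, phenylalanine can climb 10–20‰ above the supplier while glutamic acid stays put, so their difference mimics an autotroph's. That trophic position cannot justify your ammonium arrow. Instead, take each amino acid by itself and subtract first the neighbouring herbs' mean and then, separately, the mushroom value. Are both clearly above the herbs? Is phenylalanine further above the fungus than glutamic acid is? If so, draw the arrow from fungal organic nitrogen, marking it provisional until tracers confirm it.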